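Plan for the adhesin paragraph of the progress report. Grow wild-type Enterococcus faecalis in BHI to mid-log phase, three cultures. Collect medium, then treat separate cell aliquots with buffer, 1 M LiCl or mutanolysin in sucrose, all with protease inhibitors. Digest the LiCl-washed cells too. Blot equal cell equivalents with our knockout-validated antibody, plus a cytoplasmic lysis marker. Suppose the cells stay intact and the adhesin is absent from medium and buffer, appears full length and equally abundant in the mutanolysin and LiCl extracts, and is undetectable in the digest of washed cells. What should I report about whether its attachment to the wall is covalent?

What I will actually see is antibody signal in soluble fractions, so I need to consider how faithfully that reflects attachment. Salt can disrupt ionic binding to peptidoglycan or teichoic acids, but it cannot break the amide bond made by sortase. Mutanolysin would free either kind of protein by dismantling the wall. The argument therefore rests on what LiCl removes and what it leaves behind.

Could the equal bands mislead me? If both were near saturation, a partial salt extraction might look complete. But the remainder would then appear in the digest of washed cells, and an exposure heavy enough to flatten the strong bands would make it easier to see. That lane is empty, so I am not depending on a precise match in intensity.

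Could the digest overlook an anchored population? Protein carrying large wall fragments might smear or stay in the pellet. However, mutanolysin works on the O-acetylated wall that helps E. faecalis resist lysozyme, and a substantial anchored pool should yield some band or ladder. A small one could escape detection, but that would not explain the abundant protein coming off in salt alone.

I also wonder about enzymes acting during extraction. A protease cutting off the anchor is unlikely with inhibitors present and the product full length. Those inhibitors would not stop autolysins such as AtlA, but autolysis would have to liberate all the detectable adhesin as one clean species, while leaving the cells intact and releasing nothing in buffer. That is far less plausible than simple displacement. The lysis marker likewise excludes leakage of an internal pool.

Given these results, I would be confident writing that the adhesin is noncovalently associated with the cell wall in mid-log BHI cultures, since 1 M LiCl releases it at full length from intact cells and subsequent wall digestion reveals no detectable salt-resistant fraction. That sentence can go into the progress report without another experiment.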